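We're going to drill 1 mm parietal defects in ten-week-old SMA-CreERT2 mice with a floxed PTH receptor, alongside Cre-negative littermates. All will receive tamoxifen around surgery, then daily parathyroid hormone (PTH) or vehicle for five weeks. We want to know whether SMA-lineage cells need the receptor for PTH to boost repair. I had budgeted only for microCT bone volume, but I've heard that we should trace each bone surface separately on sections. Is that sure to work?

Yes, it works for this driver, receptor and treatment. Under PTH, the deletion reduces new bone on the outer surface and at the leading edge, and separate tracing detects a loss that pooled microCT can miss. About 60% of new bone forms on the dural surface, where SMA-CreERT2 labels few cells and the bone changes little.

Name new bone area at the outer surface and leading edge as your primary outcome now. At week five, remove the skulls without scraping either face, decalcify them, and cut 10 μm sagittal sections through each defect's center. Stain with hematoxylin and eosin, and use the cement line, staining and collagen alignment to tell new bone from old.

Draw three outlines: above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Follow the bone along both surfaces, since stopping at the rim of the hole would discard that growth.

Compare genotypes within each site, and answer your question from the genotype-by-treatment interaction at the two targeted sites.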